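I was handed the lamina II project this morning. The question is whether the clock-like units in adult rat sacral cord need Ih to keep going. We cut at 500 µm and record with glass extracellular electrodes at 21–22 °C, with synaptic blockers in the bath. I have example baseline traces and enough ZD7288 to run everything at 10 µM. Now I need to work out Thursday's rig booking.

What decides the booking is how long the current takes to disappear. In slices this thick and cool, that can be 70–90 minutes. If I stopped at twenty, continued spiking might just reflect leftover Ih. I'll allow 90 minutes in ZD7288 and compare minutes 85–90 with the pre-drug rate.

The evidence for that duration is slim, so first I'll patch a few equally deep cells at our temperature and flow, follow Ih under voltage clamp, and adjust the exposure to where its decline flattens near zero.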